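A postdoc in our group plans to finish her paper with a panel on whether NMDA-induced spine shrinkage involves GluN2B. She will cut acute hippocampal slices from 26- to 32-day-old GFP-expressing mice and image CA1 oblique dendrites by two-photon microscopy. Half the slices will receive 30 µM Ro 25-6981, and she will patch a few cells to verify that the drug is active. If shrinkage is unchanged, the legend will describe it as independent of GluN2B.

Images of shrinking spines in this preparation come about because NMDA binds GluN2B, whose cytoplasmic tail then passes a signal into the cell. The patch recordings report something separate, the flow of ions, and shrinkage proceeds even with the pore blocked. Her dose of Ro 25-6981 will halve the current and leave the volume loss intact. The control will look convincing, and the legend will be wrong, because deleting GluN2B largely abolishes shrinkage in juvenile mouse slices.

She should substitute conantokin-G, which competes for the glutamate site on GluN2B. Slices need 2 µM, or vehicle, for 40 minutes before recording and for the whole session afterward. Following baseline stacks, she should perfuse 20 µM NMDA for 3 minutes and revisit the same spines over an hour. Controls should lose about 15% of their volume and treated spines just a few percent.

The antagonist's selectivity is only partly characterized, so a firm subunit claim also calls for conditional deletion in scattered CA1 neurons. I would approve the panel with conantokin-G as its test drug.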